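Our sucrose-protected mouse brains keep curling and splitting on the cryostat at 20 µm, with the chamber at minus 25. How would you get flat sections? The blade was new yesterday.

Your block is most likely too cold. Try minus 18 to minus 20 for both chamber and specimen head, and let the brain equilibrate for 30 minutes, especially if it came from minus 80. As a quick test, warm the face with a gloved thumb for a few seconds. If the next section or two improve, it's temperature.

If trouble persists, work through these in order:

1. Adjust the anti-roll plate so it sits parallel to the blade and just beyond its edge. Check that it is clean, cold and unchipped, or guide the section with a chilled brush.
2. Tighten the chuck and blade clamps, and cut with a slow, even stroke. Splits parallel to the blade suggest brittleness or vibration, while a recurring perpendicular split means a nick or debris, so slide the blade along.
3. Check the preparation if you see holes or tissue separating from the OCT. Brains should sink in 30% sucrose, then be blotted, left in OCT for 20 to 30 minutes and frozen on dry ice. Cracks already in the block won't cut out.

Leave a few millimetres of OCT around the tissue as a handle, and collect onto room temperature charged slides. If they still curl, cut at 30 to 40 µm and collect into PBS, where fixed sections usually unfurl.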